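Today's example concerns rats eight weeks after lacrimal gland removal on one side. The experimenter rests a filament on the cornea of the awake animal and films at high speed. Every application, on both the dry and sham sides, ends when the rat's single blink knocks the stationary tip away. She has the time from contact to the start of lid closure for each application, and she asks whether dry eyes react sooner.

Most people would first compare the delays between sides, and here that is correct. You would worry if some blinks began after the filament was withdrawn, because counting those release blinks can make an eye that responds poorly to pressure look oversensitive. But each of her applications ends with the blink displacing the tip, so every closure began under pressure.

Take the median delay for each eye, subtract sham from dry within each rat, and estimate the average difference with a confidence interval. A reliably negative difference means that dry eyes react sooner.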